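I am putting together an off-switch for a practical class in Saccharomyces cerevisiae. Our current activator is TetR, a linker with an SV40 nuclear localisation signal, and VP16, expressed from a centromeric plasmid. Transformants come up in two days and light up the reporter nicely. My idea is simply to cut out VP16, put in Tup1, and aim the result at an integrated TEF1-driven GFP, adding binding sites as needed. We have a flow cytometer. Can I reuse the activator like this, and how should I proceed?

You can go ahead with the swap. Converting an activator is risky when it is built on Zif268, whose nine-base site is expected roughly 90 times by chance in the yeast genome. Attaching Tup1 to that domain can prevent usable colonies, probably by silencing genes the cell needs. Your activator is built on TetR, whose operator spans 19 bases, and TetR–Tup1 is compatible with normal colony growth. You have no reason to change the binding domain.

1. Replace VP16 with Tup1 in frame, keeping the order TetR, linker with localisation signal, and Tup1. Cyc8 or Mig1 residues 123–504 would also serve, but the Sin3 C-terminus represses much less strongly.

2. Express the fusion from the HAC1 promoter on your centromeric plasmid. This moderate level is enough to silence a strong target.

3. Insert four tet operators into the TEF1 promoter driving GFP. You should not need a promoter library.

4. Transform the strain that the class will actually use, since tolerance of a fusion can depend on background. Transform an empty vector alongside it, and expect to pick colonies from both after two or three days.

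5. Use the operator-bearing reporter with empty vector as your baseline, because the insertions themselves can change expression. Include cells without GFP to measure autofluorescence. Subtract that background from both readings, then divide the baseline by the repressed signal. Expect repression on the order of a hundredfold.

6. Look at the single-cell histograms as well as the averages. Most cells should be dark, with up to about a tenth remaining brighter, possibly because they have lost the plasmid.

7. Grow a parallel culture with 50 µM tetracycline and confirm that fluorescence returns throughout the population. This shows that the silencing depends on TetR binding, and it gives your students a reversible switch to observe.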